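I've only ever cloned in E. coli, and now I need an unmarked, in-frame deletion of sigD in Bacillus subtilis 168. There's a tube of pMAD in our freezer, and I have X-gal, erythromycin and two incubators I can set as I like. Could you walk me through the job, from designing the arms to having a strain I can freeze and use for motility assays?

Use two-step allelic exchange, allowing about three weeks. Amplify roughly 800 bp on each side of sigD, keeping its first and last ten or so codons in frame and preserving the ribosome binding site of downstream swrB. Assemble the arms into pMAD, select E. coli on ampicillin and sequence the insert. Prep it from a recA+ strain, because natural transformation needs plasmid multimers.

Grow 168 in competence medium to early stationary phase, add about 1 µg of DNA, and select at 30 °C on erythromycin (1 µg/ml) with X-gal (100 µg/ml). Allow two days. Grow a blue colony with erythromycin, shift to 42 °C for six hours to stop plasmid replication, and plate at 42 °C with selection.

Restreak two blue integrants, then passage them without antibiotic at 30 °C for two days to allow excision. Finish with several hours at 42 °C and plate dilutions on X-gal alone. If everything stays blue, keep passaging.

Screen about twenty white, erythromycin-sensitive colonies with primers outside the arms, since many will be wild type. Mutants form long chains, a handy microscope check. Restreak positives and confirm plasmid loss by backbone PCR. A clone can pass these checks yet have picked up a copy of the gene elsewhere, so also run PCR with both primers inside the deleted sequence. The parent should give a band, while water and your candidates should not. Amplify an unrelated locus to show their DNA works. Sequence the flanking product and freeze two independent isolates in 20% glycerol at −80 °C.

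Test swimming on 0.3% agar beside the parent, as 168 doesn't swarm properly.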